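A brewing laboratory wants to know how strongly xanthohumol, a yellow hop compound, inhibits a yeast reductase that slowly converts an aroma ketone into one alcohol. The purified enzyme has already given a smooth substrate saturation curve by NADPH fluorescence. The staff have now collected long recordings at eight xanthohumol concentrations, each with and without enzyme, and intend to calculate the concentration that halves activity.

A quick blank subtraction could report negative activity for a working enzyme. Write the reaction's signal loss as qv + d₁ and the blank's as d₂, where v is the rate, q is fluorescence per unit NADPH, and each d is drift. Subtracting and recalibrating gives v + (d₁ − d₂)/q. A dimming inhibitor lowers both v and q, so the error can dominate, however good the saturation curve was.

Product instead accumulates from zero as vt. Therefore, stop reactions during linear formation, quantify the alcohol by GC-MS, and fit the IC50 using v = [product]/t.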